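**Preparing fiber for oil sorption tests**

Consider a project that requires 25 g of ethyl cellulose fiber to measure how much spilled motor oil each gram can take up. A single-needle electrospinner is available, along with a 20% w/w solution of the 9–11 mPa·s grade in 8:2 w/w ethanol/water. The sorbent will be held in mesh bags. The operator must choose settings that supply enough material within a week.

Test a feed of 150 mL/h, spinning vertically downward. This formulation then delivers about 4 g in ten minutes, more than a working day's output at the conventional 1 mL/h. The fibers are porous and have nearly three times the surface area. They are also coarser, at about 6 μm, and somewhat weaker.

Position a 22 G needle 20 cm above the collector in a fume hood at about 25 °C and 40% humidity, and apply 15 kV. Collect ten-minute samples at 1, 30 and 150 mL/h, confirming that the pump does not stall. Complete all three. Stopping at the first instability underestimates the usable rate, because the jet can be irregular at 10–30 mL/h yet is continuous at 150.

Dry and weigh the samples, and view them under a microscope. If the fastest is wet or fused, check the formulation and try 100 mL/h, resuming slow feeding only if that also fails. Stability over hours remains unproven. Therefore, when a steady jet gives separate, bead-free fibers at about 80% yield, lengthen the next run under observation and build up the 25 g in batches.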